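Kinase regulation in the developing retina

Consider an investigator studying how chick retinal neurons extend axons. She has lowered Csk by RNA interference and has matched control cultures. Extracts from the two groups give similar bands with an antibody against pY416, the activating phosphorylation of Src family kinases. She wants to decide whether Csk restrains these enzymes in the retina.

Similar bands leave the question open, since unaffected internal kinase can mask activation at the plasma membrane. Label intact cells with membrane-impermeable sulfo-NHS-biotin, quench, and extract in Triton with phosphatase inhibitors. Avoid SDS, which separates the kinases from their labeled surface partners. Save some input, collect the rest on streptavidin, and blot both. Compare pull-down pY416 divided by input pY416 between paired cultures. A higher ratio with unchanged input indicates a local response. Because the evidence comes from mouse cortex, first confirm that retinal pull-downs exceed a no-biotin background.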